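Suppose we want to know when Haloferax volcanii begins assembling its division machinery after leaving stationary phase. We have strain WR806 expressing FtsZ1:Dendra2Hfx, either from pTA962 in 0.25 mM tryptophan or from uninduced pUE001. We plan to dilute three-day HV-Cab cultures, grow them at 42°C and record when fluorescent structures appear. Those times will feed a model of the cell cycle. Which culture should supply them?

Your model needs the arrival of new structures, but most of these cells have foci before the clock starts. Count positive cells and the two cultures will even seem interchangeable. Now look at brightness. Induced pTA962 typically gives one large focus, and about half the cells still have foci after 18 hours of regrowth. Uninduced pUE001 gives several small spots, roughly a tenth as bright, which disappear within 12 hours. Score either kind as new assembly and you will time it too early.

So take pUE001 and withhold tryptophan from the preculture onward. Its trpA gene lets WR806 make its own, though you must supply 0.45 mM uracil and 0.16 mM thymidine. Regrow in fresh medium for 12 to 18 hours, expecting only faint midcell rings by the end. Hold imaging settings fixed, take background from supplemented plasmid-free cells, and record spot number, size and intensity.

Use those regrown cells as your foci-free reference. In the earlier frames, tally midcell rings separately from spots, and give the model only the ring times.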